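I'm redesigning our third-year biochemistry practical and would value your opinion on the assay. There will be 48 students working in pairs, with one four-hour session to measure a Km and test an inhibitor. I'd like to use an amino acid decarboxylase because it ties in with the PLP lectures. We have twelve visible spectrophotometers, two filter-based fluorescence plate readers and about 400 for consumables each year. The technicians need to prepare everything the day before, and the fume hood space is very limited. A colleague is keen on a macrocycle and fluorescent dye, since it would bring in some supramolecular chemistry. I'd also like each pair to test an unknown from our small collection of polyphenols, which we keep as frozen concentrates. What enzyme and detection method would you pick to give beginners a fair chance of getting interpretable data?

I'd use E. coli glutamate decarboxylase with bromocresol green, following proton consumption at 620 nm. It uses all twelve spectrophotometers, needs no hood and avoids polyphenol interference with fluorescence.

1. Start with 50 µM indicator, 20 µM PLP and 10 mM acetate at pH 4.8. Overexpressed GadB is cheap, but check its overnight stability.
2. Use six glutamate concentrations spanning 0.5 to 20 mM, with two-minute readings and two pairs per instrument.
3. Match every solution's pH and have technicians calibrate each glutamate concentration with base, because glutamate also buffers.
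4. Pretest the polyphenols, dilute them on the day, and include solvent controls, no-enzyme blanks and aminooxyacetate as a dependable inhibitor.

Lysine decarboxylase with cucurbit[7]uril and Dapoxyl would make a good demonstration for your colleague, if your filters suit. If it includes polyphenols stored in DMSO, test the solvent first: even 0.1% can displace much of the dye in the related cucurbit[6]uril/DSMI reporter, though this pair may differ.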